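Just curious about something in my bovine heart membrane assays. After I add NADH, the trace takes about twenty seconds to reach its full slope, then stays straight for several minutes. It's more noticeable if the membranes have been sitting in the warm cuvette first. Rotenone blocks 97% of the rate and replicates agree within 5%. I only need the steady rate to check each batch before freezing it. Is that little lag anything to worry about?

No, that's normal, and your membranes sound fine. It's almost certainly the deactive-to-active transition of complex I. When the enzyme sits warm without substrate, especially above about 30 °C, it relaxes into a dormant state, and turnover with NADH and ubiquinone wakes it up again. That's why waiting in the cuvette makes the lag more obvious. With a straight trace afterwards, 97% rotenone sensitivity and replicates within 5%, you have a good batch check.

To keep the numbers comparable:

1. Keep the membranes on ice, warm the buffer separately and use the same short equilibration each time, say one minute.
2. Fit only the straight portion, for example from 60 to 180 seconds after adding NADH. Check that the software isn't automatically reporting the initial slope, which would underestimate the rate.
3. Keep the temperature and buffer constant, since alkaline pH and divalent cations such as magnesium or calcium slow reactivation.

If you ever want to remove the lag, add 5 to 10 µM NADH, let it be consumed for 30 to 60 seconds, then promptly start with the full amount. For your purposes, though, just record the steady rate and freeze the batch in single-use aliquots.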